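A blank blot might suggest that stalled, lysine-free GFP cannot aggregate in yeast. But removing its lysines, which is meant to block tagging for destruction, also leaves little protein, possibly through misfolding. The reporter may therefore under-report aggregation. Edits can have consequences beyond their purpose.

Exercise.

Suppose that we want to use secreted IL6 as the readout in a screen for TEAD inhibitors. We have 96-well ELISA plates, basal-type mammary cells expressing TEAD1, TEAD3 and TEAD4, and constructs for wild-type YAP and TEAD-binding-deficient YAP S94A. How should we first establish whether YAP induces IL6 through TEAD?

Solution. Any protein edited to lose one property may lose another that relies on the same residues. S94A corresponds to the lysine-free reporter, but its extra defect is a weakened association with the transcription factor SRF, so checking abundance would miss it. We would wrongly credit TEAD and build a screen on an unsuitable readout.

S94A cannot single out TEAD, since it eliminates an IL6 response that TEAD depletion enhances. Make depletion the deciding experiment. Knock down the three TEADs together, alongside control shRNA, in both vector and wild-type YAP cells. Verify that the TEAD targets CYR61 and ANKRD1 drop. If YAP still raises IL6 over vector at least as much, as expected here, choose another readout for the screen.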